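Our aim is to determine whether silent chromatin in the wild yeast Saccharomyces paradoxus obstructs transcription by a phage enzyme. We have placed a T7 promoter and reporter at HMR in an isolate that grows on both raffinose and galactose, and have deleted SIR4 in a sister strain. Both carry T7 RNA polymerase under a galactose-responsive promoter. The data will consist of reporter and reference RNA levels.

The natural first choice would be a single harvest from galactose-adapted cultures. We will avoid it because, in S. cerevisiae, sustained exposure to the polymerase erodes repression from roughly two orders of magnitude to a fewfold. Similar leakage here could be mistaken for weak silencing in this species.

Three independent cultures per genotype, with no earlier contact with galactose, will instead be raised in 2% raffinose to OD600 0.7. We will withdraw a baseline aliquot, bring galactose to 2%, and harvest at 30 minutes and at 1, 2, 4 and 8 hours. Warm inducing medium will keep OD600 at 0.7–0.8.

For each harvest, fold repression will equal the reference-normalized reporter level in the deletion strain divided by that in its parent, using qPCR on randomly primed total RNA. Immunoblots will test for unequal induction, and polymerase-free strains will define background.

Because the timing is borrowed from another species, our two-hour endpoint is provisional. We will retain it if a pilot shows abundant transcript in the deletion strain and little in the parent. Every ratio will carry its induction time.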